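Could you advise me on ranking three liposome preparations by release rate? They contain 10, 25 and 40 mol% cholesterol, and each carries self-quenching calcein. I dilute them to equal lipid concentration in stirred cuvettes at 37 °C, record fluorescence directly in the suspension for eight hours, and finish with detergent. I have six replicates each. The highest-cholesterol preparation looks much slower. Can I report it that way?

Vesicle release data can be misordered when a separating membrane holds back some formulations more than others, even though free solute crosses it readily. That calls for comparing rate, lag and retention across membranes for every formulation. Your signal, however, is read directly in the cuvette, so there is no separating membrane to interfere.

Proceed normally. Calculate the released fraction as (F − F0)/(Fmax − F0), using current, initial and dilution-corrected detergent readings. Compare initial slopes with confidence intervals, and report the slower release if the difference exceeds replicate scatter.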